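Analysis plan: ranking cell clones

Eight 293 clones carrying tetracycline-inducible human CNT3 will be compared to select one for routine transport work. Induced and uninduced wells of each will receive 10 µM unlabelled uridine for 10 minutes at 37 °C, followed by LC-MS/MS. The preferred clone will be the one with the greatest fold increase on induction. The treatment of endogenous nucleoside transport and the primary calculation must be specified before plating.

All wells will receive 50 nM nitrobenzylthioinosine (NBMPR) together with the uridine. This ENT1 inhibitor raises the induced signal while leaving controls near their untreated level. Should it be unavailable, inhibitor will be omitted throughout, at little cost to the ratio.

The conventional 5 µM dipyridamole is excluded because, in this system, it increases the uninduced signal proportionally more than the induced signal and halves the fold increase.

The primary outcome will be each clone's mean induced signal divided by its own mean uninduced signal. The highest-ranking clone will be expanded.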